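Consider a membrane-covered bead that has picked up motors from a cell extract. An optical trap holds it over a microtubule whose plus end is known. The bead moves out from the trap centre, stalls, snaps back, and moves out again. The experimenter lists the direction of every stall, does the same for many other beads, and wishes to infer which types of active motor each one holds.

Each stall is produced by motors in the small region touching the microtubule. Setting the bead down selects that region, and motor attachments and the nearby glass probably keep it selected. Even with mobile lipids, later stalls tend to repeat the first.

Let a bead with both motors land in a plus-pulling state with probability p. If k stalls were independent, they would all agree with probability pᵏ + (1−p)ᵏ. Because they share one landing, the effective k is near one, and that expression is near one too. Agreement therefore says little about composition.

A new draw requires lifting the bead off the track and glass, letting it tumble briefly with the trap off, then retrapping it and recording on the same microtubule. Two landings disagree with probability p(1−p) + (1−p)p = 2p(1−p), against zero for a single-motor bead. All n active landings agree with probability pⁿ + (1−p)ⁿ.

Estimate p from one-way first landings, and repeat until the bead reverses or this probability drops below 5%. Independent landings and similar beads are assumptions, so compare your reversal rate with the prediction.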